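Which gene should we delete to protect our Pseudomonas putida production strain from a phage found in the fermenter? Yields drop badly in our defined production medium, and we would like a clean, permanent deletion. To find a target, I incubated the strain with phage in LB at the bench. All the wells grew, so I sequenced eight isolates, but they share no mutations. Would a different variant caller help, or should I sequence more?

Neither is likely to help yet, because your isolates may simply be the parent. Medium can determine how much receptor cells expose. When they expose little, sensitive cells survive and vastly outnumber the mutants you need. Your fermenter losses suggest that production medium would select much better.

1. Establish where the parent clears. Compare LB, production medium and MOPS with 20 mM acetate, calcium and iron. Start at 10⁵ CFU/mL, with and without phage at a multiplicity of 1, and follow optical density for 24 hours at your normal temperature.

2. Divide each infected curve's area by its control's. Choose a low ratio with visible clearing, and keep that medium for every remaining step, including precultures and plates. This choice matters most.

3. Grow cells to OD600 0.5 and dilute them. Fill 90 wells with 10⁴–10⁵ cells and 10⁸ PFU each, in 200 µL. Seal and shake, allowing 36–48 hours in minimal medium.

4. Count the clear wells, K. With N cells per well, mutant frequency is −ln(K/90)/N. Adjust N until K is 20–80. If everything grows, retest survivors. Lower N if they are resistant, and change conditions if they are sensitive.

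5. Streak survivors from independent cultures three times, confirm resistance and sequence them with the parent. Look for a gene or pathway hit repeatedly.

6. Measure unbound phage after ten minutes at a multiplicity of 0.01. The parent should remove much of it and receptor mutants almost none. Complementation should bring back adsorption and plaquing.

7. Make the deletion, then test protection and yield in production medium. In LB, even the unmodified strain could appear protected.

The evidence for this comes from a couple of related phages on another Pseudomonas, and other labs have had mixed results. Minimal medium is not always better, so treat the first two steps as your own test.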